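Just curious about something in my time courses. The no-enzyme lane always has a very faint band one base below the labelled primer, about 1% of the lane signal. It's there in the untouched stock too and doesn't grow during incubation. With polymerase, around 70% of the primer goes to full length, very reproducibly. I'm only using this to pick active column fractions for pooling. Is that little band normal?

Yes, that's normal. It's almost certainly a trace of primer that is one nucleotide short, left over from chemical synthesis. Each coupling step is slightly less than complete, and these shorter molecules are the hardest to remove, so around 1% is unremarkable even in a purified oligo.

You've already made the checks that matter. The band is in the untouched stock and doesn't grow during incubation, so your reaction isn't generating it. It is also far too faint to change which fractions look active when 70% of the primer reproducibly reaches full length. I wouldn't repurify or reorder anything. Just treat it the same way in every lane when you quantify.

For pooling, use an early point from your time course if you want to rank the fractions, since 70% may be a plateau at which modest and excellent fractions look alike. The band would only deserve attention if it grew or became a ladder with a particular fraction, which would suggest a nuclease eluting there. Otherwise, go ahead and pool.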